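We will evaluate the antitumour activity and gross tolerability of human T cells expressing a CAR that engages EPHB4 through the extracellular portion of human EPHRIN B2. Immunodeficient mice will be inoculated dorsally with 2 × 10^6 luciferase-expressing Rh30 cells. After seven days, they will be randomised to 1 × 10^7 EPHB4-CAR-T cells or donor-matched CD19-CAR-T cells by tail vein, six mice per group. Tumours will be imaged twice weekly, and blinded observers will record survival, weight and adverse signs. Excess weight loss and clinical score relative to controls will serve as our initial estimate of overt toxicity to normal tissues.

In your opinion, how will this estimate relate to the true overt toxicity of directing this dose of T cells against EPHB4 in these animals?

The first thing to settle is whether your CAR can see the mouse's own EphB4. With an antibody-derived binder specific for a human antigen, normal mouse tissues are often invisible, and good tolerability means little. Your binder is the natural ligand, however. Ephrin B2 and the ligand-binding region of EPHB4 are highly conserved, and the pair binds across these species. The infused cells should therefore be able to engage mouse EphB4 on venous endothelium and other expressing tissues. Recognition would have to be much weaker in the mouse to conceal overt injury, and that is unlikely with this pair. Ephrin B2 also binds other EphB receptors, so any injury would belong to the construct as a whole and might not arise solely through EphB4.

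The comparison group could also distort the estimate. Human T cells can cause xenogeneic graft-versus-host disease, but donor-matched CD19 cells at the same dose should give a broadly similar background, usually emerging after several weeks. Control mice may also eventually become ill from larger tumours, which would shrink the apparent excess toxicity. A localised dorsal tumour only a week old should cause little systemic illness, though, and direct attack on accessible normal tissue would be expected within days to a couple of weeks. Both effects mainly complicate late observations, which you can read alongside the imaging.

I would expect your estimate to track the true overt toxicity of this dose in these mice reasonably well, especially over the first two to three weeks, without a large systematic underestimate from species mismatch. Substantial damage to normal tissues should appear as excess weight loss or clinical signs, and their absence would be meaningful evidence of gross tolerability. That conclusion would not extend to subclinical lesions or to safety in patients, but the design suits the initial estimate you want.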